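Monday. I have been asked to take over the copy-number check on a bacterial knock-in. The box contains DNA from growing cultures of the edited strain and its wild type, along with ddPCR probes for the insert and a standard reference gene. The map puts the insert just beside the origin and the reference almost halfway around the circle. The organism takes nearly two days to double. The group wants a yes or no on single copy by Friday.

What catches my eye is an origin insert paired with a terminus reference in replicating cells. One copy could read about 1.3–1.7 and pass for a partial duplication. I am tempted to dismiss that in such a slow grower, but I would be borrowing another species' fork speed, and these forks may be slow too. I will order a single-copy reference within 10 kb, outside the homology arms and vector, and report insert/neighbor. In stage-matched wild type, native site/neighbor will give my baseline, and neighbor/standard reference will show how large the bias really is.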